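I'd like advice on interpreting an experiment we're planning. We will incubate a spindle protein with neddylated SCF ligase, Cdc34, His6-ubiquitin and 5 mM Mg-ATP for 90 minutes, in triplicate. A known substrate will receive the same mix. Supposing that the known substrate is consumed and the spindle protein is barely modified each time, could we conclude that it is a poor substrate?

That conclusion assumes that a tag which is harmless in one combination is harmless in another. Extra residues alter a protein's surface, and whether that matters depends on the contacts it has to make. Among small secreted fungal proteins, an identical tag can leave one functional and disable its relative, even though the disabled fusion reaches the right place. Nobody knows why.

Your control would show that tagged ubiquitin can be transferred to the control. Transfer to the spindle protein could still be impeded, in all three replicates, and you would abandon a real substrate.

So you couldn't conclude that yet. His6-ubiquitin can work badly on one substrate and normally on another of the same ligase. Test both proteins with tagged and untagged ubiquitin, each at 75 µM, changing nothing else.

If only the spindle protein improves, the comparison was biased, and you should rank them using untagged ubiquitin. If both improve similarly, suspect a general fault in the tag or stock. If neither does, look at E2 choice, folding, ligase binding and any priming modification before calling the protein a poor substrate.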